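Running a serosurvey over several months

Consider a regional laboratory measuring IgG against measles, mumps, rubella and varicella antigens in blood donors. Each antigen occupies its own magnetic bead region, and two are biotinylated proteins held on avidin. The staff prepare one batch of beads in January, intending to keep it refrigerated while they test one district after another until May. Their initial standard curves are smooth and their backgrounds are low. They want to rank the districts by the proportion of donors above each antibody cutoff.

A ranking taken straight from these readings could mistake the age of the beads for a difference between districts. Less stable antigens, especially biotinylated ones, can change during weeks at 4°C. A rising signal pushes borderline donors above a fixed cutoff, while a falling signal drops them below it. Both can happen in one panel, which defeats a common plate correction.

The remedy is to freeze the batch at the outset, since both directly coupled and avidin-captured antigens generally withstand a single thaw.

First, suspend the loaded, blocked beads in storage buffer made of PBS at pH 7.4, 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Glycerol is not required.

Second, count each region and divide it into one-run aliquots, with extras for repeats. An input of 500 beads per well supports a target count of at least 30, so 96 wells with a 25% surplus require 60,000 per region.

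Third, and most importantly, place the aliquots in darkness at −80°C without delay. One set stays at 4°C as a reference.

Fourth, compare a thawed set with that reference at 24 hours, titrating serum positive for all four antigens in triplicate. Acceptable antigens give superimposed curves and a coefficient of variation between conditions (100 × standard deviation / mean) generally below 10%. Others must be coupled fresh in small quantities.

Fifth, thaw, resuspend and pool one aliquot of each region on the day of testing. Aliquots are never refrozen, as the effect is unknown.

Sixth, run freshly thawed control serum on every plate and chart each antigen within its linear range. A trend in either direction calls for investigation, and any new batch is tested alongside its predecessor.

The suggested limits of six months at −80°C and one month at 4°C derive from local practice rather than published stability data. The fourth and sixth steps provide the laboratory's own evidence, and are particularly important for nonviral proteins or other bead types.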